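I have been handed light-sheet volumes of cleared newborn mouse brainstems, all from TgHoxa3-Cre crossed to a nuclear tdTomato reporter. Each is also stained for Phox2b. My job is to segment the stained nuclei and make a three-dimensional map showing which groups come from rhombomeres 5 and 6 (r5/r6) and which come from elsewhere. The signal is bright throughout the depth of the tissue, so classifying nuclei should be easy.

I should image MafB-Cre brains carrying the same reporter before mapping any group outside r5/r6. TgHoxa3-Cre recombines r5 and rostral r6 but misses caudal r6, and imaging the whole volume cannot recover cells that never recombined. MafB-Cre covers both segments. I will add Egr2-Cre, which marks r3 and r5. Labeling by all three then indicates r5, labeling by all except Egr2-Cre indicates rostral r6, and MafB-Cre alone suggests caudal r6. Evidence for these boundaries is limited, so I will verify coverage in our E11.5 embryos.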